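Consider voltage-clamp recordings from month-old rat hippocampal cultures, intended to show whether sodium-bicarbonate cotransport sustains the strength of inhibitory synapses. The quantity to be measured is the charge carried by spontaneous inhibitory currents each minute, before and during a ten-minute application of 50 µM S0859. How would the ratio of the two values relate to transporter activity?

Inhibitory current follows I = g(V − E), where g is GABA-A conductance, V is voltage and E is the reversal potential. Reading the ratio as transporter activity assumes that the drug changes these terms only through transport. Yet this dose blocks postsynaptic GABA-A responses in such cultures within minutes, by an unknown route. The ratio therefore approaches zero without revealing what transport contributes.

Other doses require unchanged GABA-A agonist responses before and during treatment, plus agreement from an independent manipulation. Here, replace the drug with genetic deletion.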